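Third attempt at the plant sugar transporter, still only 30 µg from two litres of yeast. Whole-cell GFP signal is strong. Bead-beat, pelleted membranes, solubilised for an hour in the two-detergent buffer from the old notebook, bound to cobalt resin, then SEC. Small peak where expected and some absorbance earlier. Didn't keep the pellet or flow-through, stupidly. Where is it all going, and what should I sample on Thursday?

My first suspect is poor extraction, possibly because much of that GFP signal is misfolded transporter stuck in the ER. Next come incomplete lysis, poor cobalt binding and aggregation. The early absorbance only implicates your protein if it fluoresces.

On Thursday, sample the whole lysate, low-speed pellet, supernatant above the membranes, resuspended membranes, detergent supernatant and pellet, flow-through, wash, eluate, stripped resin and SEC fractions. Record volumes, resuspend pellets, and calculate total fluorescence at each step. Run in-gel fluorescence on unboiled samples too, since free GFP can inflate the whole-cell signal.

The biggest drop picks the fix. Signal in the detergent pellet calls for trying 1% DDM or LMNG with 0.1% CHS, at about 3 mg/ml protein. If it is in the low-speed pellet, beat longer with cooling, checking breakage by microscope. If it flows through, remove EDTA and DTT, keep imidazole at 5 mM or less, and batch-bind for two hours at pH 7.5 to 8, or use nickel. For signal stuck on the resin or in the void, add 10% glycerol and the substrate sugar, and change detergent.

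Save some membranes for a small FSEC detergent comparison. If nothing mild gives a clean peak, express at 20 °C with weaker induction, then try moving the tag or using a homologue.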